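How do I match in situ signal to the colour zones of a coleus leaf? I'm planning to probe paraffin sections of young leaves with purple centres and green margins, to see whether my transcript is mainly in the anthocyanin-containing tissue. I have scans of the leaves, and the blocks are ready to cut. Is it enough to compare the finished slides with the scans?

Check the sections for purple while they're still in paraffin. Your scans give the overall pattern, but they don't show the slice you'll probe. Water-soluble pigment isn't necessarily gone after embedding: in snapdragon petals it can show in wax, then vanish during dewaxing and in situ processing. That evidence is slight and may not carry over to coleus leaves, but you can't photograph colour after losing it. Cut across both zones, image any purple, and note which section it's in. Then hybridize normally and use those images to guide your reading of the signal.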